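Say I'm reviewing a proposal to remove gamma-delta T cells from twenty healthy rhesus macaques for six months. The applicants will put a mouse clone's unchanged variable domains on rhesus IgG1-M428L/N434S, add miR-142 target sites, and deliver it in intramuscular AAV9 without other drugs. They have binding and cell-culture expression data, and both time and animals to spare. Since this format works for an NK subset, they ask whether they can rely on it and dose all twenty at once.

My answer is no, although I like their construct. Mouse variable domains need not end expression, so I won't demand grafting or immunosuppression. But their support comes from a single antibody against a minor NK population in SIV-infected animals. They are changing the clone, the target and the infection status. Weakened immunity is one possible explanation for the low anti-drug antibody (ADA) response, in which case healthy recipients could lose expression. Cell culture cannot answer that.

I'll ask them to add a C9 tag and give 3 × 10^12 genome copies/kg to two or three healthy, AAV9-seronegative macaques. They should measure serum antibody, ADA, gamma-delta counts and tag staining until week 13.

A transient ADA rise is acceptable if antibody holds. Collapse alongside rising ADA means trying another clone, grafting or immunosuppression. Absence of both points to checking the vector, and persistently coated cells call for another antibody.

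I'll recommend funding, with the main cohort released once the pilot shows an antibody plateau and continued absence of targets.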